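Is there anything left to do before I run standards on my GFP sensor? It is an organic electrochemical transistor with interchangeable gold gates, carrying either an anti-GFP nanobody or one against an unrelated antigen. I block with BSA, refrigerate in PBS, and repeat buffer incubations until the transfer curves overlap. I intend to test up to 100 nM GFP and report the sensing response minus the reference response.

Yes, find out whether your reference stays still in protein solutions. Overlapping buffer curves do not establish that. A BSA-blocked nanobody gate can rise in potential after meeting proteins it does not retain, so even a mass measurement would look clean. If binding drives your sensor downward, subtracting that rise manufactures extra signal. If it drives it upward, you lose signal. The true shift may be only ten millivolts or so at your top standard.

Unless your references already pass that challenge, replace plain PBS storage with lysozyme conditioning:

1. Couple the nanobodies in buffer with 0.1% BSA. Wash with the same buffer, followed by 1× PBS.
2. **Leave all gates, of both kinds, overnight at 4 °C in 1× PBS containing 10 nM lysozyme**, about 0.14 µg/mL. This is the step that suppresses the unwanted shift.
3. Wash in 1× PBS and give them 15 minutes in blank sample buffer at room temperature.
4. Wash in 0.001× PBS and acquire the baseline in it.
5. Apply each standard for 15 minutes at physiological ionic strength, then wash and measure exactly as before.

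To validate, put treated and untreated spare references through every GFP concentration and through GFP-free matrix. The treated ones should vary no more than blanks do. Graph each gate separately to see that the dose dependence belongs to the anti-GFP gate and has survived treatment. Try unrelated proteins on that gate too, since different nanobody coatings can move opposite ways. Count a detection only beyond three standard deviations from the mean of protein-exposed references, on the binding side.

Nobody has established why this works, and experience covers few proteins and one surface chemistry. Lysozyme is also cationic and may associate with acidic targets such as GFP. If it interferes, screen other dilute proteins for one that quiets the reference and spares binding.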